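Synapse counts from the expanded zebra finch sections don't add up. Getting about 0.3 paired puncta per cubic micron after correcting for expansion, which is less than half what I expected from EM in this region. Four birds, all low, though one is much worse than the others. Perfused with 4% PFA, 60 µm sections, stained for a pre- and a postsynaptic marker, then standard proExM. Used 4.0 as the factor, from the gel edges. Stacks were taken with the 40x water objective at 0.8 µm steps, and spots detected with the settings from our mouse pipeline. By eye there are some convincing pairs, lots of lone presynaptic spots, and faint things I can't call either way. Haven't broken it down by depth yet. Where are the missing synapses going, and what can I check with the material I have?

My best bet is that they are going undetected, through incomplete postsynaptic labelling and mouse thresholds that reject faint partners. I would check in this order:

1. Plot each channel's density and intensity against depth, per bird. A dip in the middle suggests poor antibody penetration, while a steady decline suggests optical loss or bleaching. Near-surface counts approaching EM would be telling.
2. Hand-annotate a few small volumes and retune thresholds, spot sizes and pairing distance, checking pre- versus post-expansion units. Shift one channel to estimate chance pairs.
3. Reimage at 0.3 to 0.4 µm steps, since 0.8 µm can undersample small puncta.
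4. Measure expansion from tissue landmarks. If it is really 4.5, your density rises about 40%, while anything below 4.0 widens the gap.
5. Check what the EM counted. An excitatory postsynaptic marker leaves inhibitory terminals unpaired, and uncorrected EM shrinkage inflates density.

Analyse the worst bird separately and review its perfusion and fixation time, since overfixation masks postsynaptic epitopes. If labelling is limiting, count only the well-labelled depths, and try spare sections cut thinner, with antigen retrieval and longer incubations. Pairs may still fall short of EM, so report them as marker-defined synapses.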